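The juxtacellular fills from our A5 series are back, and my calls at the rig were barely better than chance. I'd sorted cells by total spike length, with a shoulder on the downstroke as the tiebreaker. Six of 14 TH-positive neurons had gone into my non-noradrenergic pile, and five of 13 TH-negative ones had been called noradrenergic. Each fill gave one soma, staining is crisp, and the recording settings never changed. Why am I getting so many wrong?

Most likely, spike length and a shoulder just don't separate these populations well. With single somata, crisp staining and fixed settings, I'd trust the histology. Noradrenergic spikes can lack a shoulder and overlap their neighbours in length, and extracellular shape depends on electrode position. A better marker may be a trough that comes late relative to the first phase. In ordinary spikes the phases stretch together, so a ratio cancels overall width.

The end of a spike is also hard to place, especially when it's small, and close approach or entrainment can broaden it. Remeasure blind from averages taken before labelling. With the main peak upward, divide the time from onset to the following trough by the time from onset to the baseline crossing after the peak. Plot that by TH status. Ratios above about 1.7 suggest candidates around A7, but that cutoff is provisional and may not transfer to A5 or your electrodes and filters. If your groups separate, put the cutoff in the gap. If they still overlap, moving it won't help.

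Then compare firing rate, regularity and location in those 27 cells, since other neurons can have late troughs too. A5 noradrenergic neurons typically fire slowly and steadily, at a few hertz or less. For the next series, add antidromic activation from the thoracic cord with a collision test, looking for conduction around 2 to 3 m/s. Inhibition by clonidine, roughly 10 micrograms/kg intravenously, is useful support, though it's best saved for the last cell because the effect lingers.

Test any new rule on fresh fills, and call unlabelled cells putative until it holds up.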